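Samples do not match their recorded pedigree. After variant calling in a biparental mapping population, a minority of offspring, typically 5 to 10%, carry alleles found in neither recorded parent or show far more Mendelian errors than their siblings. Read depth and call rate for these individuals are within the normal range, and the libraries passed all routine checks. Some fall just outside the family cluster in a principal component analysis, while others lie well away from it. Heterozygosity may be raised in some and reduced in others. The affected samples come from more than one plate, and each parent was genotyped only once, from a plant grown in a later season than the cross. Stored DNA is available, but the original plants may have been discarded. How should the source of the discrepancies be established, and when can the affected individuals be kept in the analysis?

Stray pollen is the likeliest source of nonparental alleles, followed by seed or sample mix-ups, while accidental selfing would explain reduced heterozygosity. Several causes may coexist.

1. Check the parents first, by reconstructing their genotypes from the consistent offspring. Unexpected alleles that recur and segregate in linked blocks suggest that the true parent differed from the plant genotyped.
2. Using high-confidence SNPs, compare each suspect's heterozygosity and relatedness with all sequenced samples. Outcrosses match the mother but carry foreign alleles, selfs carry only maternal alleles, and stray seed may match neither parent.
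3. Examine allele balance and plate position. Excess heterozygosity with skewed read ratios suggests mixed DNA, especially if a neighboring well supplies the extra alleles.
4. Regenotype the suspects, parents and a few normal siblings from stock DNA, using 20 to 50 informative SNPs or about ten microsatellites. A discrepancy that disappears arose during library preparation or later. One that persists lies in the plant or extraction, which fresh tissue can separate.

Keep individuals whose identity is corrected, whose repeat is clean, or who fit the reconstructed parents, dropping markers with doubtful parental calls. Exclude outcrosses, unintended selfs, mixtures and unresolved cases, because losing 5 to 10% usually costs less than introducing false recombinations. Set these rules before examining phenotypes, and compare the map with and without the rescued samples.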